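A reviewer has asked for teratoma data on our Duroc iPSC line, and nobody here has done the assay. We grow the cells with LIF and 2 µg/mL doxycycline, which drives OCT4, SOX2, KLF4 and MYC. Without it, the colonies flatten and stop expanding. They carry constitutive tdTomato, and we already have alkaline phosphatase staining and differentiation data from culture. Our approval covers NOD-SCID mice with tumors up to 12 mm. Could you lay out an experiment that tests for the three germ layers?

Grow the tumors to nearly full size on doxycycline, and allow only about a week without it. Your cells need the transgenes in culture, and their grafts may too. A short induction followed by a month of differentiation could therefore give a false negative. Be prepared for the diameter to halve in the first week off the drug, which removes nearly 90% of the volume.

1. Maintain 2 µg/mL doxycycline until you collect the cells. Inject 1.5 million subcutaneously per mouse. Matrix is not essential.
2. Use at least six mice per group, as perhaps only half will develop tumors. Give one group 2 mg/mL doxycycline in drinking water from the day of injection. Follow another without it for the same total time.
3. Expect to wait two to four weeks for nodules. Continue induction until each approaches 10 mm, observing your humane endpoints. Budget about seven weeks, but decide by size, because a small graft has little tissue to spare.
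4. Move that animal to plain water and measure its tumor every day.
5. Harvest after seven days. Bring this forward if the diameter halves or drops to 5 mm, and never wait for regrowth.
6. Examine the histology and stain for βIII-tubulin, smooth muscle actin and SOX17. These can reveal ectoderm, mesoderm and endoderm at this stage even where the morphology is unclear. Require tdTomato overlap to rule out host cells.

Describe a positive result to the reviewer as three-lineage differentiation after transgene-supported growth. It does not demonstrate complete reprogramming or the ability to contribute to chimeras.

The schedule has a narrow evidence base, and some lines form no tumors even with induction. It is also unknown whether withdrawal is necessary for differentiation. If you need more mature tissue, pilot longer withdrawal in extra animals and choose the harvest day from their regression curves.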